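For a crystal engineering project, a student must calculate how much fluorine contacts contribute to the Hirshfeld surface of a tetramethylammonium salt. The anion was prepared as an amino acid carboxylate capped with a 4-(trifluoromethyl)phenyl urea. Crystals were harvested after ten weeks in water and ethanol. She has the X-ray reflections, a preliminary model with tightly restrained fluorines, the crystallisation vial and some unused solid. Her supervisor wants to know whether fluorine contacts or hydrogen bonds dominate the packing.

Question 1. What must she establish before calculating any contacts, and why?

Answer. She must establish that the crystal contains fluorine. An aryl CF₃ para to NH can change into COOH when a basic salt stands for weeks in wet solvent. The evidence is limited and the mechanism unsettled, so this needs testing. Simply splitting the fluorines could mask ten surplus electrons. The surface calculation accepts whatever atoms it receives, and would then report strong hydrogen bonds between oxygens as fluorine contacts.

Question 2. How does she identify the group?

Answer. First, she records high-resolution negative electrospray spectra of the unused solid, the mother liquor and washed crystals, keeping them separate because crystals and liquor can differ. The converted compound weighs 23.998 Da less than its parent. Second, she checks by fluorine NMR, if possible, for loss of the signal around −60 ppm.

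Third, she removes the terminal atoms, refines everything else and examines the difference density. CF₃ shows a ring, or three peaks about 1.33 Å from carbon and 106° apart. Carboxyl shows two peaks about 123° apart around a planar carbon. The aryl–carbon distance cannot decide, as both give about 1.49 Å.

Question 3. How does she get from that result to the packing analysis?

Answer. If fluorine is confirmed, she refines CF₃, with two restrained orientations where needed. She considers a mixture only if the crystals themselves contain both species.

If the group is carboxyl, she refines two free oxygens. Distances near 1.21 and 1.31 Å indicate an acid, while two near 1.25 Å indicate a carboxylate. She locates the proton using these lengths, the map and O···O contacts of 2.5–2.7 Å, then recounts cations and revises the formula.

She calculates the surface once the map is flat, displacement parameters are sensible, charges balance and the mass matches. A converted crystal describes a different compound, so answering her supervisor would require new crystals, preferably grown rapidly from fresh solid in dry solvent.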